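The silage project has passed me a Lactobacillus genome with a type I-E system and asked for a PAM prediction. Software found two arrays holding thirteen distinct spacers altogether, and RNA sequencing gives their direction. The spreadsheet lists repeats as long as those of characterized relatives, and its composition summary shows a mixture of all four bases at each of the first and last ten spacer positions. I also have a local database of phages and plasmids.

The spacers vary right out to both ends, which is what I most wanted to know about two automatically called arrays this short. When few intact repeats are available, a program can stop the repeat early and attach the rest to every spacer. That produces a block of nearly fixed terminal positions, which has to go back to the repeat because it penalizes true matches and shifts the flanks. These spacers have no such block, and the repeats are the expected length. The boundaries stand, and trimming would only throw away real spacer sequence.

So this is a routine search. I'll take all thirteen in their transcribed direction, query the database, and drop hits that fall in other CRISPR arrays. Each remaining alignment gets extended over the complete spacer before I count mismatches. From the strand matching the spacer, I'll collect ten bases on either side, collapse redundant targets, and draw two logos. I expect a motif directly against the 5′ edge. If several spacers support it, I'll propose it for an interference assay.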